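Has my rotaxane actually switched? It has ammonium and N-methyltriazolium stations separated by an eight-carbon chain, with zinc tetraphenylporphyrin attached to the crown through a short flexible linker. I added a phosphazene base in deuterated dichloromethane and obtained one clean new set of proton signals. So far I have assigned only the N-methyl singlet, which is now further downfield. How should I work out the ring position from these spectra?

A downfield methyl is what you should expect for this design, typically by about 0.6 ppm. The familiar upfield rule comes from crowns without a porphyrin and would mislead you here.

To locate the ring, subtract the starting shifts from the final shifts for three other signals. Look for approximately +1.5 ppm at the triazolium C–H, +0.7 ppm at the CH₂ next to the triazolium, and −1.2 ppm at the CH₂ groups bordering the ammonium. That pattern establishes switching.

The methyl probably behaves differently because your starting dication is the more compact state. An eight-carbon chain can bend enough to put the unoccupied triazolium over the porphyrin face, where it is strongly shielded. When the crown takes over that station, the contact weakens, and the crown's own shielding cannot make up the difference.

Describe folding as a likely explanation, since its support is mostly computational. You can strengthen the case by looking for changes of 0.1–0.4 ppm far from both stations and by checking that the same thread with an undecorated crown gives an upfield methyl shift.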